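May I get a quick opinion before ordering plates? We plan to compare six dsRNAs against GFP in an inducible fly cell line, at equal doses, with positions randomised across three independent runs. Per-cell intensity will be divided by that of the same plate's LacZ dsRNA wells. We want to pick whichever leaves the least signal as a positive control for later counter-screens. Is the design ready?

Position effects would be the common worry, but your randomisation deals with them. You do have a lone reference that is itself a treatment, and any effect it shares with the samples will make theirs look smaller. LacZ dsRNA can lower reporter expression, possibly by an off-target match, which misleads people who take equality with it to mean no effect.

That mistake needs a decision that depends on where the baseline lies. Yours depends only on order. All six values on a plate are divided by the same number, so even if LacZ dims its own wells considerably, the lowest stays lowest. Run the design as it stands, and choose the dsRNA that gives the smallest ratio across the three runs.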